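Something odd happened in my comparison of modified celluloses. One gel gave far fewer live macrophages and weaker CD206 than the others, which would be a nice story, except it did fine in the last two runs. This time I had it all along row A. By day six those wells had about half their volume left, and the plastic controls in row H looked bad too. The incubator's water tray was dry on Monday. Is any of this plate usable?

Not for ranking that gel, I'm afraid. This looks like evaporation: the tray ran dry, the edge wells lost water, and halving the volume roughly doubled the salt concentration. That is enough to kill macrophages and disturb CD206, and the poor plastic controls on the opposite edge point the same way. Since the gel was only in row A, you can't separate material from position, and your two earlier runs are the better guide.

The interior wells may be usable as supporting data. Compare their remaining volumes with what you added, and check medium osmolality if you can, which should be near that of fresh medium, roughly 280 to 320 mOsm/kg. If volumes held and viability and CD206 match earlier runs, you can compare those gels with each other. Exclude all perimeter wells by position, whatever their results, record why, and don't normalise anything to row H. If the interior also lost much more than about 10%, or all your controls were on the edge, I wouldn't count the plate as a full replicate. Topping up now won't undo the damage.

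For the repeat, fill the outer wells with sterile PBS or water and use only the inner ones. Spread each gel and the controls across different rows and columns, and keep the plate away from the door and fan. Refill the tray with sterile water and give someone the job of checking it twice a week, especially before weekends. A medium-only well measured at each feed will warn you early if water is being lost.

Use the same batch of the suspect gel if you have it. If it does badly again in interior wells with normal volumes and healthy controls, then check that batch's pH, endotoxin and storage history. I'd expect it to behave as it did before. Do tell anyone sharing the incubator, since their plates may have dried out too.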